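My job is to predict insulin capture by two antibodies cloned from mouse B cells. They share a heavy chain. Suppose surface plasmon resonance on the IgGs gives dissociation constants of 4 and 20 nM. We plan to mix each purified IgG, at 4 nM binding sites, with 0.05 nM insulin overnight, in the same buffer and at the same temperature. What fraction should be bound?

I'm carrying a constant from one assay into another, so I should ask whether the molecule changes on the way. When it does, rankings may change too: anti-insulin clones ordered as soluble IgG can reverse as B cell receptors, for unknown reasons. But that concerns a switch to the membrane form. My tubes will hold the very IgG that goes onto the instrument, and no cells.

The ordinary equilibrium calculation therefore applies. Sites greatly outnumber insulin, so the bound fraction is the site concentration divided by that concentration plus KD. That gives 4/8 and 4/24. I'll predict about 50% and 17%, and set up the tubes.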